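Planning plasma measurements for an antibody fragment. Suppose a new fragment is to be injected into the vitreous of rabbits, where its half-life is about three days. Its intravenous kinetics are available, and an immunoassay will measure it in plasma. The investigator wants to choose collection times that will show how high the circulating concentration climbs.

It is tempting to model the vitreous as emptying straight into blood and collect around the predicted maximum. For the small molecule THR-687 in rabbits and minipigs, that means sampling near two hours and missing a peak at around 12–24 hours. Yet laboratories and drugs give differing results, and some large molecules, including conbercept, peak well within one vitreal half-life in rabbits. The fragment needs its own check.

Simulate two inputs to the systemic model. The direct input is k1·A, where A = dose × exp(−k1·t) and k1 is here 0.23 per day. The delayed input is k2·B, where a transit compartment starts empty and obeys dB/dt = k1·A − k2·B. Try k2 between k1/3 and 3·k1 as one possibility.

Next, pilot a single dose, collecting at 1, 3, 6 and 12 hours, daily through day 9, and on days 12, 15 and 18. A curve that falls from its first point calls for earlier samples. Otherwise, overlay the direct prediction and retain it if the rise, peak and tail agree. If the measured peak comes clearly later, fit k2 with the other rates fixed, inspect the shape again and concentrate collections around that later peak.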